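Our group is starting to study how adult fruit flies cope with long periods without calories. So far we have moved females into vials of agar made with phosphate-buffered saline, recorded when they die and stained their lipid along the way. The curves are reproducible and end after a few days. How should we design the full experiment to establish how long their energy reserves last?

Replace the saline with the holidic diet's buffer and minerals. Saline agar can cut life short while reserves remain, so even reproducible curves may understate endurance by days. On the mineral medium, females may last up to about ten days at 29°C.

Each litre needs 20 g agar, autoclaved in 850 mL water and cooled to 60°C. Mix in 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Follow with separate stocks providing CaCl₂·6H₂O and MgSO₄ (250 mg each), FeSO₄·7H₂O and ZnSO₄·7H₂O (25 mg each), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg), and fill to volume. I am quoting from memory, so confirm the quantities.

Record deaths twice a day and renew vials every other day. Keep staining through day seven or beyond, because oenocytes first gain lipid and only later lose it.

The benefit is not widely replicated. Test it against saline agar, water agar and an acetate-free mineral version at matched pH, and confirm depletion by measuring triglyceride and glycogen close to death.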